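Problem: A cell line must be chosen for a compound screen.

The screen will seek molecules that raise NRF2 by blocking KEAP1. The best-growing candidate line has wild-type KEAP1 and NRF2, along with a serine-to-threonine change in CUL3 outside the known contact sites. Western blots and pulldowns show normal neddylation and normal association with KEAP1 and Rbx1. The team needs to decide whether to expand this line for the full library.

Action: Establish that there is degradation to block, or useful compounds could appear inactive. A conservative cullin variant can assemble properly yet recruit substrate poorly, although the frequency of this is unknown. Knock down CUL3 and KEAP1 separately in the candidate and several wild-type lines, verify depletion, and blot for NRF2. After brief proteasome inhibition, also compare NRF2 recovered per KEAP1 pulled down with vector, wild-type CUL3 and variant at matched expression. Proceed if recruitment is preserved and knockdown raises NRF2. If only the controls respond, screen in one of them.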